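Dear student,

A chemist making a guanidine would assume that a base as bulky as tetramethylpiperidine stays out of the coupling. Yet when the intended partner is a secondary amine, the base captures some of the reactive intermediate, and the yield drops.

Peptide searches suffer similarly. Each mass spectrum is awarded to one sequence, so admitting doubtful predictions to the database lets wrong sequences take spectra from true ones. In both cases, a sound candidate looks poor because a rival got what it needed.

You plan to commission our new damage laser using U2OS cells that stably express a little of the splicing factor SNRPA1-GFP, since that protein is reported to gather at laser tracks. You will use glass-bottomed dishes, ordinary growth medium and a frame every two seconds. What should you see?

Your test asks a small supply to serve two users, and whatever one holds is denied to the other. SNRPA1 corresponds to the intermediate or the spectrum, splicing to the rival, and the track to the deprived candidate. Expect almost no stripe, which could make you condemn a good laser.

Recruitment is probably limited by the few molecules left free from splicing. Before touching the power, pretreat separate dishes for an hour with vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. Either drug should uncover a stripe. Alternatively, express the protein transiently at two to four times the stable level, and image immediately, because that response is brief.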